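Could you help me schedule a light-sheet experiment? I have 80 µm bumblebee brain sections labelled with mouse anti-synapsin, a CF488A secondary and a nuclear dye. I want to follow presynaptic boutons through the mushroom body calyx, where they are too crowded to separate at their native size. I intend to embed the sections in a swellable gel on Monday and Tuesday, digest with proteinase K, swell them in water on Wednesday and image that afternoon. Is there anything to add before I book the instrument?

Book it for the following week, and apply both antibodies again between digestion and swelling. Your present schedule risks dim boutons on any microscope. Polymerization and digestion remove fluorescence, and a linear expansion of 3.3 spreads what remains through about 36 times the volume. Although proteinase K cleaves epitopes, the digested tissue can still bind antibody, perhaps at newly accessible sites or at fragments of the first primary. Allow at least four extra days.

1. Set aside one stained, unexpanded section per brain.
2. Anchor the others overnight in 0.1 mg/ml Acryloyl-X and polymerize for 2–2.5 hours at 37 °C.
3. Digest overnight at room temperature in 8 U/ml proteinase K, then rinse the enzyme out thoroughly with PBS.
4. Repeat the primary at its original strength and duration. For synapsin, use 1:50 in PBS with 0.2% Triton X-100 and 2% goat serum for two days at 4 °C.
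5. Wash, and give the gels two days at 4 °C in secondary at 1:250 in PBS with 1% goat serum.
6. Wash again and swell through six 15-minute water changes.
7. Obtain each specimen's expansion factor, E, by dividing the mean diameter of ten expanded nuclei by that of ten unexpanded nuclei of the same cell type. Divide bouton lengths by E.
8. Inspect staining throughout the stack. To assess distortion, align before and after images of one nucleus with a similarity transform, then map the remainder with a B-spline transform.

The evidence for the improvement is qualitative, so pilot it on one brain. Prepare gels with no second round, both antibodies repeated, only the secondary repeated, and no primary at any stage. Compare background-subtracted mean intensity multiplied by E³ at identical settings and depths. Keep the extra round unless it adds only background or one staining already suffices.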